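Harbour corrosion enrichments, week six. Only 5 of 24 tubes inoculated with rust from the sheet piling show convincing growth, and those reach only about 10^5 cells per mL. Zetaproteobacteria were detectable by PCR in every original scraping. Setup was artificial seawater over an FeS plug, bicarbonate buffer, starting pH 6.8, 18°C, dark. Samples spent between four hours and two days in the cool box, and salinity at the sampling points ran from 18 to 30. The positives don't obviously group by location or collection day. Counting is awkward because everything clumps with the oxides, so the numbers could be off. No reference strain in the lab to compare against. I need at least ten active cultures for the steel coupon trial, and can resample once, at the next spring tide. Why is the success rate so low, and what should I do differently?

Patchy first enrichments are normal, but your low yields suggest that iron and oxygen barely overlap. I'd switch to zero-valent iron, which suits steel colonisers. The likely causes, in order, are these:

1. The gradient is poor. Try Petri dishes with 15 mL of medium and about 60 mg of sterile iron powder, in a jar with a microaerobic sachet. Keep the pH at 6.5 to 7 and transfer every five to seven days. If your current overlay is liquid, check whether the clumps sink onto the FeS, where oxygen is nearly zero. If so, try a few tubes with a slanted plug on a plain agarose base, leaving a bare shelf for them to land on, though this may not help marine strains.
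2. The inoculum held few live cells, since PCR also detects rare or dead ones. Collect the soft orange surface, avoid black material, and inoculate three tenfold dilutions the same day.
3. You are undercounting. Dissolve the oxides in fixed samples with ammonium oxalate at pH 3, rinsing off seawater first, then stain with SYBR Green. Check untreated material for twisted stalks, although not all strains make them.

Before the tide, transfer your five positives and several negatives into both setups, alongside uninoculated blanks. Better growth on powder implicates the setup, while negatives that fail in both point to the inoculum.

Then set up about 60 enrichments, which should give around twelve even at your present rate, and confirm by qPCR after two transfers. If you fall short, split your best cultures, provided the trial doesn't need ten independent origins.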